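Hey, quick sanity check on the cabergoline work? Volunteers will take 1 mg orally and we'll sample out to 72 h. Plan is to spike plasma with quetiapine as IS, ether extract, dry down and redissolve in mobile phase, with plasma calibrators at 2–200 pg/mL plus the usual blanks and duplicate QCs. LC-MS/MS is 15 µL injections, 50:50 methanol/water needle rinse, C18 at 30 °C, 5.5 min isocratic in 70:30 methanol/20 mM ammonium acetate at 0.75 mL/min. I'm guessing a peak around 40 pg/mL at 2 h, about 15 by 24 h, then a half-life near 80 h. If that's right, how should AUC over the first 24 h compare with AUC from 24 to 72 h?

Let's draw the curve and work out the two areas. Rising from zero to 40 pg/mL over 2 hours gives about 40 pg·h/mL. Falling from 40 to 15 over the next 22 hours gives about 560 if the decline is exponential, or 605 with a straight line. That puts the first day at roughly 600–650, or somewhat less if the drop after the peak is steep.

For the tail, 48 hours is 0.6 of a half-life, so we go from 15 to about 9.9 pg/mL. The average is a little over 12, and multiplying by 48 hours gives roughly 590 pg·h/mL. We have about half the concentration for twice the time.

Now, could carryover inflate that tail? Cabergoline is a fairly lipophilic base, and a 50:50 methanol/water rinse may not clear every trace from the injector. But our post-peak samples span only about fourfold. To raise a 10 pg/mL reading by 10%, we would need 2.5% carryover from a peak sample, or 0.5% from the top calibrator. A rough working figure of 0.1% adds just 0.04 or 0.2 pg/mL, respectively. In time order, each late sample also follows one of similar concentration, which makes the effect smaller still. A blank after the top calibrator would reveal trouble well before it affected this comparison.

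We also aren't losing the tail to poor sensitivity, because the 72-hour concentration is about five times our lowest calibrator.

So we should expect the two AUCs to be about equal, roughly 600 pg·h/mL each, for a 72-hour total near 1,200. Which one is slightly larger depends mostly on the shape of the decline between 2 and 24 hours, so we want several samples in that stretch.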